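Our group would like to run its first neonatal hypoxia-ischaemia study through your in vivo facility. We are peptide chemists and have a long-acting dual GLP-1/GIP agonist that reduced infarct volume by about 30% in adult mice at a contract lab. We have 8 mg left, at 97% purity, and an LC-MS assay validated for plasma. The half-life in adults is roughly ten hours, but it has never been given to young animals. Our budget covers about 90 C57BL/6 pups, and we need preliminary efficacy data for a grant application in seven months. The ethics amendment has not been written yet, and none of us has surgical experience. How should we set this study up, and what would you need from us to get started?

We'd suggest a small dosing pilot followed by one blinded comparison against vehicle, with our staff doing the surgery. Start the ethics amendment now, including glucose checks and supplementation, because approval could take two to three months.

Allow about 24 pups for tolerability and terminal plasma sampling at the adult dose and a third of it, since pups may clear the peptide slowly and suckle less. Another 10 on vehicle would confirm injury severity, using carotid ligation at P9 or P10 and roughly 50 minutes of 10% oxygen.

Include injured pups at both doses, checking glucose against vehicle at baseline, 30 minutes, 2 hours and 24 hours. Semaglutide can make injured pups hypoglycaemic, which may mask protection, and your peptide might too. If glucose falls, give 2 mg/g orally, recheck and favour the lower dose.

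That leaves 28 per arm, randomised within litter and sex, dosed immediately after hypoxia and assessed for tissue loss at seven days. The model is variable, so power to detect a 30% reduction will be borderline, and we wouldn't add a second dose group. Aim for pilots in month four, efficacy in month five and histology in month six, leaving one month spare.

To start, please send us the contract lab report, including dose, route and weight loss, along with the certificate of analysis, solubility and stability data, and any endotoxin result. We also need to know whether your assay works with 10 to 20 µl of plasma. Your 8 mg should be ample, as even 1 mg/kg is only 5 µg per pup. Keep it dry and frozen in small portions while we schedule the matings.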